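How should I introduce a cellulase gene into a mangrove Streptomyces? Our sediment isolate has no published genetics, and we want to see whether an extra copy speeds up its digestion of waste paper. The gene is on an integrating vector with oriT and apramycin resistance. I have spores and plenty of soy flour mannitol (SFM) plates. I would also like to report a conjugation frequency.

Run your very first mating on casein starch agar as well as SFM. An isolate can grow happily on both and produce exconjugants on only one, so adjusting cell numbers on SFM alone may get you nowhere. The cause is unknown and the evidence is narrow, so let your own plates decide.

1. Make casein starch agar with 10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, adjusted to pH 7.

2. Grow the isolate on this, SFM and ISP4 for seven days at 30, 35 and 40 °C. Collect spores wherever they form best.

3. Prepare mating plates with 10 mM MgCl₂, using casein starch, SFM and any medium that sporulated better.

4. Put the vector into ET12567/pUZ8002 and S17-1. The latter methylates DNA but can give upwards of ten times more colonies when the recipient tolerates that.

5. Give spores ten minutes at 50 °C and two hours in broth at 37 °C. Combine 10⁷ and 10⁸ spores separately with 10⁷–10⁸ washed donors, avoiding a hundredfold donor excess. On each agar, also plate a plasmid-free donor mating, which should yield nothing resistant.

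6. After 14–20 hours at 30 °C, overlay with nalidixic acid and apramycin. Try 50 µg/mL each over the whole plate volume, having checked those levels against your isolate.

7. Wait at least ten days. Added magnesium or calcium can turn exconjugants creamy, shiny and nonsporulating, so restreak apparent contaminants on selective plates without either supplement.

8. Amplify both junctions and show that the empty attachment site is gone.

9. Report counts and frequency, which is exconjugants divided by recipient colony-forming units. Fewer spores tend to raise frequency but lower counts, so go by counts to obtain your strain.

If spores disappoint, try unheated, homogenized young mycelium with 60 mM CaCl₂.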